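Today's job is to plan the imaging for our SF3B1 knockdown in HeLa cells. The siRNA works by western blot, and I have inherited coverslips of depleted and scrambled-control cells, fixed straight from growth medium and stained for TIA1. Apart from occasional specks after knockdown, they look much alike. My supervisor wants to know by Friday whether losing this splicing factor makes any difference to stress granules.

Resting cells barely make granules, so these coverslips would hide the suppression I should expect from impaired splicing. I must split both siRNA groups, give half 0.25 mM arsenite for the last 30 minutes, and compare granule area and the percentage of positive cells.

The specks need their own check. Even puncta holding TIA1, G3BP1 and poly(A) together can be something else, as madrasin's are. Alongside arsenite-treated controls, I'll ask whether they recruit eIF3b, eIF4B and RPS6, dissolve in cycloheximide, and are prevented by ISRIB. Madrasin's fail throughout. I'll weigh the answers together, because noncanonical granules can fail individual tests.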